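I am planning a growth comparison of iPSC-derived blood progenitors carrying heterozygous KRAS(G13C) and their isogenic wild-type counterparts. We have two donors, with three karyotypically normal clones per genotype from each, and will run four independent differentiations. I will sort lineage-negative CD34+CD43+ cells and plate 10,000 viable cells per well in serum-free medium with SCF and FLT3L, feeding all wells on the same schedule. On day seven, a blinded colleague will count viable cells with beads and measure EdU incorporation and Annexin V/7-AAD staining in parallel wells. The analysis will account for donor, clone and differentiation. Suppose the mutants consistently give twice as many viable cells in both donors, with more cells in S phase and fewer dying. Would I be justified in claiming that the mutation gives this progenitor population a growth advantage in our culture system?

Your claim rests mainly on the day-seven count, so could that double without the cultures really producing more cells? Beads give you an absolute number, independent of how much sample the cytometer takes up, and viability gating keeps dead cells out of it. You start with equal viable inputs, and your colleague is blinded. Ordinary pipetting or recovery errors are unlikely to favor one genotype twofold across four differentiations.

The supporting assays would each be ambiguous alone. A larger EdU-positive fraction can reflect a longer S phase, which is plausible with oncogenic RAS, and Annexin staining misses cells that have already disintegrated. But neither effect would put extra living cells in the well. Together with the count, they fit increased proliferation and survival, although a single time point cannot tell you how much each contributed.

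Could something other than KRAS be responsible? Individual iPSC clones vary considerably, and a normal karyotype does not exclude small acquired mutations. Such an accident would, however, have to track with genotype across three clones per group in two isogenic backgrounds. That is unlikely, and your analysis avoids treating wells as independent replicates. Medium and feeding are matched, and if the denser wells exhaust their nutrients sooner, that would tend to shrink the difference.

The sorted population is also a mixture, and the mutation might change which progenitors it contains or what they become during the week. That would matter if you claimed greater self-renewal, or faster division of an otherwise identical cell. Your claim is that this population, as you define it by sorting, expands more under these conditions, and it holds by either route. Likewise, SCF and FLT3L alone may favor cells that need less cytokine support, but you have already confined the conclusion to your culture system.

So yes, with those results you would be justified, and I would be confident in the conclusion for these two donor backgrounds. Run the comparison as planned and report the twofold greater viable yield as a growth advantage.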